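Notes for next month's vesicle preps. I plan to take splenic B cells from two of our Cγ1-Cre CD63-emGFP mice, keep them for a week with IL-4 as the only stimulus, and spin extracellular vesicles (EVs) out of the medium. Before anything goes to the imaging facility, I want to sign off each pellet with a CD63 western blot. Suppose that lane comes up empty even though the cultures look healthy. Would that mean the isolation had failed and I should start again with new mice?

A band appears when the pellet holds enough of a protein for the antibody to detect, and in these cultures the stimulus determines which tetraspanins reach that level. IL-4 alone reliably gives CD9, but not CD81 or CD63. Lipopolysaccharide (LPS) plus IL-4 gives all three strongly, with CD63 probably helped by more efficient induction of the reporter. My empty lane would therefore be expected, and I could waste a prep by trusting it.

I need CD9 instead. Since serum or debris might also supply CD9, a band alone won't prove that I have B-cell EVs. I'll check the choice once:

1. I'll incubate three things together for seven days, all with 10% exosome-depleted serum: cells with 10 ng/mL IL-4, cells with that IL-4 plus 3 µg/mL LPS, and medium without cells.
2. I'll clear each medium and pellet it at 118,000 × g for 70 minutes at 4 °C.
3. I'll run 10 µg of EV protein per lane, non-reduced. The blank must come from the same volume of medium as the IL-4-only lane, so that it represents the same serum background.
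4. I'll probe for CD9 (Cell Signaling 98327S, 1:1000), CD81 and CD63.

The comparison that matters most is IL-4-only against the blank. If CD9 is clearly stronger in my sample, I can use it, although that doesn't exclude debris. If the two look alike, CD9 can't qualify the prep. Should CD81 or CD63 rise above the blank, that marker works in my hands too. If a marker is absent even with LPS plus IL-4, I'll check its antibody, and for CD63 I'll also confirm that the mice carry the reporter.

My sign-off blot will be CD9 with a medium blank beside it, and no pellet goes in the bin just for lacking CD63.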